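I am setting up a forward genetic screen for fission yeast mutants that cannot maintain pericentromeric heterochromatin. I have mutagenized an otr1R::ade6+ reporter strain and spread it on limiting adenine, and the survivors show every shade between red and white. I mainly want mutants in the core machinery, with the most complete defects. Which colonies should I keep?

First look up the allele at the native ade6 locus, because it sets the color of complete loss. Grow the parent and a clr4∆ derivative sharing that allele alongside your candidates.

With ade6-m210, keep faint pink to nearly white colonies. With ade6-DN/N, keep the distinct pinks resembling clr4∆. Going for the whitest in that background can miss core mutants, since extra pallor can reflect altered chaperones, altered transcription or a silenced pigment gene.

Not every lab sees the same pattern, so verify it with your controls before discarding anything.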